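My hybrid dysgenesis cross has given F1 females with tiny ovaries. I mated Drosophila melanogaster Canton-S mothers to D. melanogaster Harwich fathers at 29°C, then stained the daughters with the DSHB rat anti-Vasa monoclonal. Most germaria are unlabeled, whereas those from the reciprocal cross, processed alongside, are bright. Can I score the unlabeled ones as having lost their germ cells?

Yes, you can score them that way. This antibody can make occupied germaria look empty in melanogaster–simulans hybrids, whose early germ cells may show only simulans Vasa, a protein it cannot detect. Canton-S and Harwich are both melanogaster, so it recognizes the product of either allele in your flies. Examine each germarium through its full depth, using the same settings for both cross directions. Report Vasa-positive germaria over all germaria scored, name the antibody, and say how you selected ovaries, including any too rudimentary to score.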